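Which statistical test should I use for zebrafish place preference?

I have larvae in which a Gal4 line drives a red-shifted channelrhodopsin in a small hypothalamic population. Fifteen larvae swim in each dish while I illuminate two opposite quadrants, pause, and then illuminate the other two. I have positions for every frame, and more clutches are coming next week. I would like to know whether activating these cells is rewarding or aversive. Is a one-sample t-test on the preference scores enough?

No, because that test assumes larvae would ignore the light if your neurons were not activated. Your score combines their response to seeing the light with any effect of stimulation.

Fly work offers a warning. Empty split-GAL4 controls carrying the effector can be attracted to red light even when empty conventional GAL4 controls are not, so a nearly matching control can mislead. That evidence is slim, and it doesn't predict the direction or size of an offset in fish. You need to measure your own.

1. Most importantly, raise the closest control you can, with the same opsin transgene and background but no expression in the target cells. Use a matching empty driver if one exists. Otherwise use effector-only siblings, and acknowledge that the driver insertion is unmatched.
2. Rear both genotypes alike and intermix their dishes within sessions, using identical illumination. Keep your quadrant swap, which cancels a favorite location but does nothing about a liking for light.
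3. Score each dish as PI = (larvae in light − larvae in dark) / all larvae. Average a preselected window at the end of both light periods, giving one number per dish.
4. Subtract the control mean from the experimental mean. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation among dishes and n is the number of independent dishes per genotype. Welch's t-test uses exactly this. Adjust for multiple comparisons if you add lines.
5. Interpret a reliably positive difference as relative approach and a reliably negative one as relative avoidance. If controls were to score +0.3, fish at zero would be showing avoidance. Conclude that there is no meaningful effect only if the confidence interval fits within a margin chosen in advance.

Finally, plot both genotypes over time and check that controls agree across days. Inspect expression outside your target, and confirm any effect with another driver, preferably in another setup. If nothing happens, a proven driver can verify stimulation, though it cannot supply your baseline.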